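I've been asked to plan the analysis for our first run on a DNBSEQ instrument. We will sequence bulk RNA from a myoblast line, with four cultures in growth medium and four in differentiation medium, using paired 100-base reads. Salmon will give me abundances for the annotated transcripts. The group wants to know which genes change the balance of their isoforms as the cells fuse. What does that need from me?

A rushed list could contain false switches, since reads shared between isoforms inflate count variance on this machine too. I'll request 100 Gibbs resamples, divide each transcript's counts by its catchSalmon overdispersion, filter, normalize, and run edgeR's glmQLFit and diffSplice. In simulations that pipeline ranks best and controls false discoveries, though division's own contribution is unsettled. I can't reuse that input everywhere: division controls DEXSeq's gene-level false discovery rate, barely helps DRIMSeq and worsens satuRn's rankings. Labs' results differ, so I'll simulate reads matching our run and keep edgeR unless another option wins.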